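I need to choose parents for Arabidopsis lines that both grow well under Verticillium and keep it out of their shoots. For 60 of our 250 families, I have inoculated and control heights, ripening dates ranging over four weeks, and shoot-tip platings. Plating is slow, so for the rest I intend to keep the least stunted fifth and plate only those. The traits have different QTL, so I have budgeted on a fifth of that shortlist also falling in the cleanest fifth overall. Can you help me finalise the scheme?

Your budget assumes independence, which separate QTL do not guarantee when ripening varies this much. Late families can suffer more stunting while admitting less fungus, so your first cut could discard many of the best sources of resistance to colonisation. Test this on the 60 families first.

1. Tabulate D, the days to maturity of controls, since infection accelerates late families disproportionately. Add H, mean inoculated height over mean control height, and C, the percentage of tips yielding fungus. Confirm that tips were taken at a matched stage, such as first ripe fruit.

2. Multiply r(H,D) by r(C,D) to predict the correlation arising through development. Two moderate negative values give roughly +0.3. Evidence for that pattern is limited, and Brassica crops can show worse symptoms with more fungus, so use your own estimates.

3. Compare the product with the observed r(H,C). Compute [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)] and bootstrap families. If this is near zero, height says little about colonisation among families of similar maturity.

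4. Estimate the cost of your shortcut. For roughly normal traits, the top fifth averages 1.4 standard deviations above the mean in H, shifting C by about 1.4 × r(H,C) standard deviations. At +0.3, the shortlist is about 0.4 standard deviations more colonised, and you should expect only about half the doubly good families you budgeted for.

5. If the correlation is positive, drop the height cut and plate families across the whole maturity range. Choose low-colonisation parents and low-stunting parents separately, intercross them, and score both traits in the progeny.

6. Compare each trait's QTL with those for D. Shared positions may reflect linkage or pleiotropy, and warn that resistance could bring lateness with it.

7. Retest candidates in another season beside common reference lines, analysing each run separately, because stunting ranks can reverse between seasons.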